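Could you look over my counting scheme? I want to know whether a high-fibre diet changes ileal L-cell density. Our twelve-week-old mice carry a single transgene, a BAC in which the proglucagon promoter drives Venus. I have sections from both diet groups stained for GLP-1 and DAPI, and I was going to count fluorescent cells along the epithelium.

Your scheme is suitable. Villus cores need their own scoring, with vimentin and α-smooth muscle actin, when BAC proglucagon-Cre is used, because that driver permanently marks hormone-negative mesenchymal cells as well. Your Venus comes directly from the promoter, so it reports current expression and does not mark that population.

Code the slides, choose well-oriented crypts and villi, and count Venus-positive cells per 1,000 epithelial nuclei. Confirm their overlap with GLP-1 in both groups. Then compare the diets using one value per mouse.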